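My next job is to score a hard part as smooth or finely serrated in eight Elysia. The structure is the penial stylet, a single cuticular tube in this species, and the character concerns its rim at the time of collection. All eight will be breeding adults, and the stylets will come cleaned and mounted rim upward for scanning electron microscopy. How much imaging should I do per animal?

Immaturity would be the standard worry with genital characters, but these slugs will already be breeding.

Giving an animal one label from one edge does remind me of radulae. When a part comes in many copies, the chosen copy may misrepresent the rest. An Elysia with a smooth active tooth can have denticles on an older one, and so be wrongly called smooth.

For that to happen, though, there must be other copies left unseen. Each of these animals has one stylet, and its whole rim will face the beam. Once I have viewed that, I have covered everything the character describes.

I'll take the usual overview and a sharp close-up of the rim, and enter one score per slug.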